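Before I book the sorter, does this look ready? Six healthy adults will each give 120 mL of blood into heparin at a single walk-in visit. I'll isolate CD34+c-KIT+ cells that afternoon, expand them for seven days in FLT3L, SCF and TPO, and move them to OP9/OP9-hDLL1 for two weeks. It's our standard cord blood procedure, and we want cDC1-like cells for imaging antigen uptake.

One thing needs testing first, because the procedure is staying the same while its input changes. A method's track record belongs to the cells it was used on. Their counterparts from elsewhere in the body, or another stage of life, may not grow under the same conditions.

Your walk-in donors will supply non-mobilized progenitors, and both culture stages can let those down. They can fail to expand in soluble cytokines and then grow poorly on stroma made only of OP9 lines. You could lose all six samples before learning that there's little to image.

Prepare a version with no pre-expansion, using human bone marrow mesenchymal stromal cells (MSCs), which probably supply better growth support. A day before sorting, plate 2,250 MSCs irradiated at 16 Gy and 750 OP9-hDLL1 irradiated at 30 Gy per round-bottom well. Wash off unattached feeders and add 1,000 progenitors with FLT3L, SCF, TPO, GM-CSF, IL-7 and M-CSF. This can yield about 100 live cells per progenitor, roughly tenfold more than OP9/OP9-hDLL1, and raise the cDC1-like percentage.

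The evidence is limited and labs disagree. Book just one donor for now, run this beside your standard procedure, and compare cDC1-like counts before scheduling the other five.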